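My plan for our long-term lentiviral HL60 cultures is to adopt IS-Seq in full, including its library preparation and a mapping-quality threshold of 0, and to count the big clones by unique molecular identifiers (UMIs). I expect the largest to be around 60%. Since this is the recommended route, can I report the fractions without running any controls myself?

No, I still need controls. IS-Seq recovers sites that INSPIIRED's identity filter can lose, and UMIs measure clones this large much better than shear lengths, but they can read about ten percentage points low. I will mix a single-copy clone into polyclonal DNA at 100%, 75%, 50%, 10%, 1% and 0%, using 250 or 500 ng, and compare UMI, read and shear-length fractions with the truth. One passing site cannot vouch for the rest, so I will also compare cutoffs and pipelines on my cultures before reporting their fractions.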